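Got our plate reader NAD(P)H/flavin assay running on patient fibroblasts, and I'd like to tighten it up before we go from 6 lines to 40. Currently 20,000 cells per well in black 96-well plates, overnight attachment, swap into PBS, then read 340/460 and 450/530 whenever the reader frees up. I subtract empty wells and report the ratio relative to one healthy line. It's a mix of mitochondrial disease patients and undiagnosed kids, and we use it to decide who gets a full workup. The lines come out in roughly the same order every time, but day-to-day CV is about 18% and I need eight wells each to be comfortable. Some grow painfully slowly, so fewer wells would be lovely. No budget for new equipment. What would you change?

I'd fix the wait in PBS first, because cells without glucose drift metabolically. Book the reader, wash twice, and read after exactly 30 minutes at 37°C in phenol red-free HBSS with calcium, magnesium, 5.5 mM glucose and 20 mM HEPES.

Blank against cell-free wells given the same medium and washes, since empty wells miss that background. Fill the perimeter with buffer, fix the gains, optimize focal height and increase the flashes. Normalize to the mean of three healthy lines on every plate, keeping passage and feeding similar, and test for mycoplasma.

Extra wells won't fix day-to-day variation. Run your six lines on three days, then check whether four wells match eight, aiming for a CV near 10%. For slow growers, half-area plates need only about 10,000 cells per well.

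After the baseline read, add 1 µM rotenone to half the wells and 1 to 2 µM FCCP to the rest. NAD(P)H should rise and fall respectively, and baseline's position within that range may be steadier than your ratio. Flag weak responses and ratios shifted either way, since chronic respiratory defects can lower NAD(P)H as well as raise it. Evidence on direction is mixed, so check your confirmed patient lines.

Finally, don't let a normal result deny a child a workup, because fibroblasts can look normal in mitochondrial disease. Check sensitivity in your confirmed patients and agree any triage role with your diagnostic lab, but clinical suspicion should still trigger sequencing.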